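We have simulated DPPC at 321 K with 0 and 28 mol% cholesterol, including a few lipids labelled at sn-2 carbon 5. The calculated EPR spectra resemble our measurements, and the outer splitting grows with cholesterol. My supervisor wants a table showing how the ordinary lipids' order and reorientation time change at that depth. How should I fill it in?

Fill both columns from the unlabelled molecules. At each composition, track the unit normal to carbon 5's H–C–H plane and fit its P2 autocorrelation to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Tabulate S and wτ1 + (1 − w)τ2 independently.

Expect substantially greater order with about the same time. Borrowing the probe's roughly twofold slowdown would exaggerate the change, while a cone model with constant diffusion would wrongly shorten the time. Not every group finds this pattern, so check your times against NMR relaxation.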